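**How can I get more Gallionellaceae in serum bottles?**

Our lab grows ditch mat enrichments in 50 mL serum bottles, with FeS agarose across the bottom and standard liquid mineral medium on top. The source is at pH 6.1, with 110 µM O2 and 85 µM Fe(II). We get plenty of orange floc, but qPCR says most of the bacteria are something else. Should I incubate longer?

Change the bottom of the bottle first. Iron oxidizers sink along with that floc, and yours land directly on FeS, where oxygen is close to zero. Waiting won't fix that. Gelling the overlay would hold them up, but at far less oxygen and iron than your ditch provides.

Pour a base of medium with 0.5% agarose and let it harden. Mix FeS suspension 1:1 with medium, add 1.3% agarose and autoclave. Lean the bottle about 45° and set a wedge on one side only, so that floc can collect on the exposed base next to it. Add liquid medium adjusted to your ditch's Na, K, Mg, Ca, pH and alkalinity, and leave an air headspace.

This shelf arrangement was developed for 10 mL tubes holding 0.5–0.8 mL of plug and 4 mL of liquid, so your bottles need their own calibration. Measure O2 and Fe(II) right at the shelf in cell-free bottles over two weeks, changing wedge size or liquid depth to approach 110 and 85 µM. Then inoculate with 10^-4 to 10^-6 dilutions and harvest the shelf after 14 days.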